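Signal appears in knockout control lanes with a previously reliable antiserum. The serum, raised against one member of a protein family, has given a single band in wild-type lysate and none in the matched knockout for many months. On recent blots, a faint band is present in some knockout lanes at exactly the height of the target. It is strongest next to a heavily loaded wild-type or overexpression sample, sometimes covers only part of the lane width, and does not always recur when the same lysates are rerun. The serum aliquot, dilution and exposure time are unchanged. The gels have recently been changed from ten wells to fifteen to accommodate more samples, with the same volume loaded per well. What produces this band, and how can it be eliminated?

The band is almost certainly target protein spilling over from the neighbouring lane, because the narrower wells are now overfilled. Cross-reaction with a family member would span the lane and recur consistently.

1. Confirm this by running knockout lysate both beside a strong sample and several lanes away. Only the adjacent lane should show the band.
2. Reduce the volume by at least a third, using more concentrated sample buffer, or return to ten wells.
3. Check that the well dividers are intact, load slowly with gel-loading tips, and run promptly.
4. Dilute overexpression samples about tenfold, and separate them from knockouts with a lane of sample buffer.

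If the band persists in an isolated lane, the knockout tube may have been contaminated, so prepare fresh lysate.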